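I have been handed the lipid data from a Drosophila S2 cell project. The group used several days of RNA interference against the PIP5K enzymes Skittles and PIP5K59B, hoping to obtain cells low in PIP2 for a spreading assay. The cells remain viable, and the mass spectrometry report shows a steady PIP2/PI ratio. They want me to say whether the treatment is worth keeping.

I cannot reject it on that ratio, which stays steady if both lipids fall together. Prolonged PIP5K depletion can lower PI in mammalian cells, though I don't know about flies. I'll compare PI over its internal standard in equally seeded cultures, allowing for cell number. Unless the confidence interval excludes a meaningful shift, I'll express standard-corrected PIP2 per cell or per unit protein. If that is too noisy, I'll report PIP2 depletion as undetermined and try a half-hour inhibitor titration, checking that it works in fly cells and leaves PI stable.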